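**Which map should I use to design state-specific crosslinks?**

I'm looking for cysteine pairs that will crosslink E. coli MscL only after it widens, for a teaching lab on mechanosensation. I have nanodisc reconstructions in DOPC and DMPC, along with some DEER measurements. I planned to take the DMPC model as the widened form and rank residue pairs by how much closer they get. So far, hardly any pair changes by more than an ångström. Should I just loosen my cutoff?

Keep your cutoff. You most likely have the closed structure twice, so relaxing it would select coordinate noise. DMPC sounds right because an opening channel gets flatter, but that liposome logic can fail in discs. The lipid that pushes MscL toward expansion there is DSPC, which is longer, saturated, and used far below its roughly 55 °C melting point.

Here is how to get a model worth ranking.

1. Take up DSPC in buffer containing 20 mM cholate plus 0.05% DDM. Carry DOPC through in parallel.
2. Use about 80 lipids and one untagged MSP1D1 per His-tagged protein, making sure a few rings of lipid can surround it. Bigger scaffolds may assemble less dependably.
3. Wait 40 minutes at room temperature, strip detergent with adsorbent beads overnight at 4 °C, and pull out occupied discs on a nickel column. Be wary of rescuing poor yield with warmth or more lipid. Underfilled discs may be the source of tension, though nobody has established that.
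4. Do DEER before booking the microscope. Label a mobile helix where function is preserved, turn down pump efficiency, and expect two distances for each pentamer state.
5. Scale your distribution P and a simulated closed one Q to total one each. Compute overlap as Σ√(PQ) and earth mover's distance as Σ|F_P − F_Q|Δr, with F the running sum and Δr the bin spacing. Go ahead if repeat DSPC preparations have smaller overlap and larger distance than DOPC.
6. Record far more movies than usual, since you may keep only around one particle per movie. Start classification with no symmetry and look for squat side views and enlarged pores.
7. Confirm by HDX that the pore entrance takes up more deuterium.

You will probably resolve helices without side chains, so test several neighboring cysteine pairs per contact. They will target a partly expanded state. Also, don't count on DSPC to widen the channel if your class uses liposomes.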